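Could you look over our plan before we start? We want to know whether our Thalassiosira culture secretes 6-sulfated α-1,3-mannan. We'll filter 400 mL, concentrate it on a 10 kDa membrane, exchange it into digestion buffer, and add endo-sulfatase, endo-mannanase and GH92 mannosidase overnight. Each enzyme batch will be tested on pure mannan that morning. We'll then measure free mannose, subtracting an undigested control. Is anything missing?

Most people would ask whether the enzymes have gone off, but your same-day test covers that. I'm more concerned that you select the sample by size alone and then ask enzymes to work in it. Whatever is collected along with a target can impede its detection, and a clean control never encounters it. Parasitologists see this when DNA extracted from cat faeces brings PCR inhibitors with it, and infected animals test negative.

Your membrane will keep the diatom's other polymers. Fucans or similar glycans may bind the enzymes, although nobody has identified the inhibitor. You could therefore dismiss a good producer.

Active enzymes can give no signal whatever on desalted exudate, so a negative from this plan would be inconclusive. Put the filtered medium through anion exchange first. Try washing at 1.35 M NaCl and eluting at 2.5 M, and confirm by acid hydrolysis where your strain's mannose-rich material emerges. Desalt that fraction and digest it.

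Change the readout too. Your three enzymes release mainly mannose-6-sulfate, so either add an exo-acting mannose-6-sulfate sulfatase or switch to a reducing-sugar assay such as PAHBAH. If the result is negative, spike pure mannan into the fraction and into buffer, and purify further if the fraction gains less signal.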